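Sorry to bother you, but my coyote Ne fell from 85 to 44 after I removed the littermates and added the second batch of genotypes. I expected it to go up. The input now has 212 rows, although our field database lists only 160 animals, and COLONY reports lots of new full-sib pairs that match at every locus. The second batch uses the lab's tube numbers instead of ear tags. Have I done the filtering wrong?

Your littermate filtering is probably fine, and the trouble is almost certainly the merge. With 212 rows for 160 animals, you have at least 52 extra records, and pairs matching at every locus are very likely the same coyote under both an ear tag and a tube number. COLONY treats these as full sibs, and more apparent sibs means a lower Ne. Duplicates also depress linkage disequilibrium estimates.

Ask the lab for the sheet linking tube numbers to ear tags, and look up a few of the matching pairs, which should confirm this quickly. Then return to the unfiltered batches, give every row its ear tag, and collapse them to one consensus genotype per animal, keeping tube number and batch in separate columns. You should have no more than 160 rows.

Next, run an identity check in CERVUS or the R package allelematch, allowing one or two mismatching loci to catch duplicates with genotyping errors. This is also your fallback if the sheet is missing. Check near matches against sex, location and date before merging, since true siblings can be similar. If you still have too many animals, look for controls left in the file or allele size shifts between batches.

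Apply the littermate filter only after that, because the second batch may have brought removed pups back under new names. However, if your Ne comes from COLONY, use the deduplicated data with siblings retained unless litters were oversampled, for example at dens. The method relies on sibling frequency, so removing real siblings inflates Ne. Running it both ways with the same settings will show how much this matters.

I'd expect the estimate to rise from 44, though not necessarily to 85, so compare the confidence intervals too. Keep the duplicate pairs on file, as they give you a free estimate of genotyping error for COLONY.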